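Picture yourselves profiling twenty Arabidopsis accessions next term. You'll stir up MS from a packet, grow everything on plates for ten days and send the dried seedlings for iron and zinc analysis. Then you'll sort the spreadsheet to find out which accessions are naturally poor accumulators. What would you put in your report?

A quick ranking could label an accession naturally poor when the result depends on your packet. One commercial MS reportedly has 50 µM citrate. Citrate pushes iron down in ten-day seedlings and can make a mutant's zinc deficit apparent. We don't know whether accessions also respond unequally, so read the full formulation, ferric citrate included.

If citrate is absent, use your packet. If it's there, or you can't find out, grow every accession on the packet medium and on MS mixed from individual salts with 0, 50 and 100 µM citrate. Compare each with a reference accession, and report any citrate-dependent difference together with its conditions.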